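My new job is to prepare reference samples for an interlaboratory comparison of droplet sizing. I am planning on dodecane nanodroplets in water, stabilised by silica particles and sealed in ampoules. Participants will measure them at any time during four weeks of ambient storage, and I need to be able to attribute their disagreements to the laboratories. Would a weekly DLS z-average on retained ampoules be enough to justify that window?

Stored droplets can grow without the z-average following. Copolymer-coated dodecane does this as it undergoes Ostwald ripening, and silica may offer no better protection. My hunch is that one average compresses the distribution too much. I could end up blaming laboratories for differences in sample age.

I need analytical centrifugation alongside DLS on replicate pilot ampoules at zero, two and four weeks. I'll overlay the volume-weighted distributions and track mean, standard deviation and coarse tail. I will offer the four-week window only if all three stay within ampoule-to-ampoule scatter, and otherwise shorten it or reformulate.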